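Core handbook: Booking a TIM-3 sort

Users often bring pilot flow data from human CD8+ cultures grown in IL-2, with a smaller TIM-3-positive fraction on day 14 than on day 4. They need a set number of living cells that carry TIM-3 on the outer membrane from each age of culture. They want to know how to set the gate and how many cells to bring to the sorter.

Most people would stain unfixed cells and scale up from the pilot percentage, and that is correct here. Such staining misleads when it is read as overall expression, since late effectors may accumulate TIM-3 internally while displaying less. These users want cells defined by what is on the membrane, so no total protein measurement is needed.

1. Divide the desired cell number by the pilot's fraction of live, CD8+, TIM-3-positive cells, and then by the expected sorter recovery. Calculate this input separately for each age, because the older culture will require more cells.
2. Stain for viability and CD8, and incubate with saturating anti-TIM-3 on ice for 30 minutes. Saturation keeps antibody supply from limiting brightness.
3. Wash and keep the sample chilled to limit antibody uptake. Do not fix or permeabilize, because the cells must survive.
4. Gate live CD8+ singlets and set the positive boundary with that day's fluorescence-minus-one control, because background changes with culture age.
5. Sort, then rerun a small portion to verify purity.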